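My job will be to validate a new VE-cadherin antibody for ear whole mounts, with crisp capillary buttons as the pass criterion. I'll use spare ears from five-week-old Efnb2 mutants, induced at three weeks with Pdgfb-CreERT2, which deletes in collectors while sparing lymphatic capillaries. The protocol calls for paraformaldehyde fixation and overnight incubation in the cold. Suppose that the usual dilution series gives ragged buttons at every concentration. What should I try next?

Before changing the fixative, I should ask whether my test specimen can give the picture I want. I'm calling it normal because it keeps its gene, yet it is plumbed into something defective. Trouble at an outlet can alter whatever feeds it, and then a faithful measurement looks like a technical failure.

These capillaries feed collectors that have lacked Efnb2 for up to two weeks. An antibody that showed their junctions perfectly could fail my criterion, and I might discard it or waste a month optimising.

At this age and interval, collector disruption does disorganize the buttons in spared capillaries, even if the ears are otherwise left alone. The reason is probably sluggish drainage, though the evidence is images and not flow measurements. Ragged staining is what I ought to expect.

So I'll change the tissue first. I'll get ears from tamoxifen-treated, Cre-negative littermates and stain them beside the mutants, using the new antibody on one ear and an established one on the other. Dermal blood vessels give an extra check, since their junctions stay normal in these mutants. If both antibodies show tidy buttons in controls and ragged ones in mutants, the new one passes. Only if control capillaries also stain badly will I revisit the antibody or fixation.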